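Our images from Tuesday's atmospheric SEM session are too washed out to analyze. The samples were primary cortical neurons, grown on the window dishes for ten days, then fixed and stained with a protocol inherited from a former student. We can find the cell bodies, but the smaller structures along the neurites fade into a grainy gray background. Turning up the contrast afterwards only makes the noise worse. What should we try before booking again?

Try a stronger heavy metal stain first. Visible cell bodies with fading fine structures usually mean too little metal to stand out against water, and adjusting contrast afterwards cannot recover that signal.

1. Check the inherited protocol and replace old reagents. A reasonable starting point is 1% glutaraldehyde, then 1% tannic acid, 1% osmium tetroxide and 2% uranyl acetate, for about 20 to 30 minutes each. Wash between steps, use water before uranyl acetate because phosphate precipitates it, and handle osmium in a hood. A simpler alternative is 2% phosphotungstic acid.
2. Collect more signal. Start at 30 kV, slow the scan and increase the spot size modestly, setting detector contrast on the neurites. Image in 10 mg/mL glucose to limit beam damage.
3. Check that the neurites lie against the window. Detail blurs with distance and disappears within a few micrometers, so use a thin coating and plate more sparsely if they are growing over glia.

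If a slow scan restores detail, the settings were limiting. Sharp but faint processes suggest staining, while persistently blurred ones suggest distance.

If Tuesday's dishes are still wet, restain one and ask for a short test slot to compare it with an untreated dish. Should particular structures, such as synapses, remain indistinct, use Nanogold immunolabeling with gold enhancement on a fresh culture.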